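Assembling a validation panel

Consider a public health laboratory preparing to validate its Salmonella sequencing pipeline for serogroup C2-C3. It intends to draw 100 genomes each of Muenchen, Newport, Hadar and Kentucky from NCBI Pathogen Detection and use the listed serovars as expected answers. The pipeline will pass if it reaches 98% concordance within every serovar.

The expected answers must be checked first. Although the database's computed serovars come from SeqSero2, running SeqSero2 locally on assemblies renames roughly one stored Muenchen in twenty, most often as Valdosta. That alone could fail a sound pipeline at a 98% threshold. The cause is undetermined, as is the extent in other serovars, so check the whole panel.

Type each candidate with SeqSero2 from reads and from its assembly, and admit it when both results match the listing. A split result calls for inspection of the antigen genes. Remove probable mixtures, recognised by several bettercallsal calls and SISTR quality warnings, because SeqSero2 can combine two serovars' antigens into a third name.

When both runs give an unmixed sample the same new name, build an antigen gene tree (fliC for Muenchen against Valdosta) and cluster core genome MLST profiles and the pangenome, including references for each candidate. Relabelling when all of these agree with the local calls is a reasonable, though unvalidated, rule. Replace any genome still in dispute, and only then score the pipeline.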